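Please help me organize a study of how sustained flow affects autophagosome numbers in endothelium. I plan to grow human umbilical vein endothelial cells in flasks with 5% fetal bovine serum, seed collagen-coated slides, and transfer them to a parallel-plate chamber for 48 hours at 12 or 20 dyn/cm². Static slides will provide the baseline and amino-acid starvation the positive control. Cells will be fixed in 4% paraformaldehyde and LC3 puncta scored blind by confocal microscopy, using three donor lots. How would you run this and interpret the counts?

Let's start with what a dot represents. We are detecting concentrated LC3, mostly on autophagic membranes, at the moment of fixation. If sustained shear did nothing, what could still give us extra dots?

We might get a burst from mounting the slide and starting the pump. But autophagosomes normally clear within tens of minutes to a few hours, so that burst would have to outlast many rounds of turnover to dominate at 48 hours. By then the cells should be largely aligned and adapted. A persistent increase is much more plausibly a response to continuing flow.

Next, we could be comparing different feeding conditions, since a reservoir holds more medium than a dish. Depletion in static cultures would tend to raise our baseline and hide an increase. With the same 5% serum medium and comparable volume per cell, that should be minor.

Finally, we get more dots if they form faster or clear more slowly. That doesn't undermine a question about numbers, but it limits what we can say about autophagic activity.

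So we can run this essentially as planned. We split each donor lot, at matched early passage and confluence, among static, 12 and 20 dyn/cm² conditions, holding temperature and pH steady and excluding bubbles. We starve the positive controls for roughly the last two hours, fix everything promptly, and stain together with a no-primary control. We count puncta per cell through the full cell depth, away from chamber edges and with fixed thresholds, then compare conditions within each donor.

A consistent rise, which is the likelier result, means that sustained shear increases autophagosome abundance. Flat counts with a clear starvation response mean no detectable change in abundance. If we also want to claim increased flux, we add paired slides with bafilomycin for the final two hours and look for greater accumulation under flow.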